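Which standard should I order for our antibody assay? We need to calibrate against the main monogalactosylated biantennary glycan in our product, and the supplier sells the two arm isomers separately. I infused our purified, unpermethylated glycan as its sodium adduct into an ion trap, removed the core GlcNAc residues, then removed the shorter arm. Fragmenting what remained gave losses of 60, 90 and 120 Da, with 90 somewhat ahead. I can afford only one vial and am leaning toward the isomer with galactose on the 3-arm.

Hold the order, because your route can put 90 ahead for either isomer. A 1→6-linked reducing mannose normally loses 60, 90 and 120 Da at about 5:3.5:1, but gives about 4:6:1 when its 3-arm was removed last. Assign 1→3 only if 90 is at least five times each other loss.

Start again from the intact glycan, removing the shorter arm first and the core last. If the pattern moves from about 4:6:1 to 5:3.5:1, buy the 6-arm isomer. These ratios have limited support, so check them on your trap with that standard.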